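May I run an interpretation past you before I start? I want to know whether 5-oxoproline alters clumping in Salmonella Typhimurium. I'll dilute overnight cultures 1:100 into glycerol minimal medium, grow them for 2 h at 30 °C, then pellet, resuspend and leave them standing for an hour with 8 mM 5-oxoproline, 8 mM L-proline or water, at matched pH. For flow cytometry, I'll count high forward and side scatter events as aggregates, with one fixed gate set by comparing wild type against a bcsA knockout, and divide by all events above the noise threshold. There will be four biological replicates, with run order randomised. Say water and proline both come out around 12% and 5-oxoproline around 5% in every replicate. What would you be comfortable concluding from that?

Scatter rises with cell size as well as clumping, so my first thought is whether 5-oxoproline could simply be making single cells smaller. For that to take you from 12% to 5%, over half of the gated events in the controls would have to be large single cells that then dropped out of the gate. But you're setting that gate against a bcsA knockout, which should place ordinary single cells below it. All three treatments also start from the same culture, and an hour standing at 30 °C in minimal conditions allows roughly one division at most. That leaves little room for a size shift large enough to matter.

Matched pH takes care of acidity, randomisation covers drift during the run, and proline shows that adding a similar molecule at 8 mM isn't sufficient.

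With that result in all four replicates, I'd be comfortable concluding that 5-oxoproline reduces clumping under these conditions, cutting the share of events that are aggregates by about 60%, while L-proline has no apparent effect.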